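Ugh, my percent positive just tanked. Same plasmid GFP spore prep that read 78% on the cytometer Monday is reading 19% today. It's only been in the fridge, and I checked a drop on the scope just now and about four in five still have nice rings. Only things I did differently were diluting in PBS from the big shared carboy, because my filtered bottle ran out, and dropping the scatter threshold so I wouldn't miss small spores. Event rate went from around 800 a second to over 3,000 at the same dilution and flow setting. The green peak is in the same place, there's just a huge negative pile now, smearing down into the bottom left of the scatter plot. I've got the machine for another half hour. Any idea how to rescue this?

Your spores are almost certainly fine. The lower threshold is letting in noise and particles from the unfiltered PBS, which swell the negative pile. Your numbers fit: 78% of 800 and 19% of 3,300 are both about 625 green events a second.

Put the threshold back to Monday's value and make a fresh dilution in PBS passed through a 0.22 µm syringe filter, or in clean ultrapure water if that's quicker. Flush for a minute or two, then run the diluent alone for 30 seconds. It should give very few events in your spore gate. If it's still busy, backflush, clear any bubbles and rinse again.

Then vortex and run the spores at Monday's voltages and flow rate, collecting at least 10,000 in the spore gate. Expect roughly 800 events a second and close to 78% positive. Don't trigger on GFP, since that would discard the real negatives.

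Before you leave, record 30 seconds of carboy PBS at today's low threshold to show where the background falls. If time runs out, today's file is probably salvageable: use the green events to locate the spores on the scatter plot, draw a scatter gate around that cluster, and calculate percent positive within it. Overlapping debris may still pull that figure down, so use the clean rerun if you get it.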